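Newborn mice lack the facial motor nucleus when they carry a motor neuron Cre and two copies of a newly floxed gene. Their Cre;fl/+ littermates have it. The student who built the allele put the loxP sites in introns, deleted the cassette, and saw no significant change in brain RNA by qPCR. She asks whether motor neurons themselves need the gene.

**1. How can this pattern arise?**

Either Cre removes a working gene locally, or the insertions already disable both copies everywhere. Intronic sites, cassette deletion and steady RNA levels cannot guarantee protein.

**2. Which observation separates these explanations?**

Compare Cre-negative fl/fl animals with both groups and wild types. Stain for protein in embryos before the nucleus vanishes, and score the nucleus at birth.

**3. When is her local interpretation justified?**

Normal protein and anatomy without Cre support it. With partial loss, only the additional damage counts. Equal loss indicates a constitutive hypomorph and leaves the site of action unresolved.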